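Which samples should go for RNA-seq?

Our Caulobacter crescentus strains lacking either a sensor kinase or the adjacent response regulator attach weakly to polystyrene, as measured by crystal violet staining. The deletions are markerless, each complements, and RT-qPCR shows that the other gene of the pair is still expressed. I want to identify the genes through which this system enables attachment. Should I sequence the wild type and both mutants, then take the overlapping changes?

Best answer: The detail that catches my eye is that the other gene is still expressed. None of your strains lacks the whole system. An isolated kinase may feed phosphate to unrelated regulators, and an isolated regulator may be activated by other donors with no kinase to reset it. Weak attachment and overlapping expression changes could therefore both be side effects. Complementation reunites the pair, so it would succeed in that case too.

Before sequencing, remove both genes in one markerless, in-frame deletion, and also restore both to that strain at near-native expression. Stain all the strains together, with empty-vector controls.

If the double attaches poorly and is rescued, normal attachment needs the system. If the confidence interval for its difference from wild type excludes a meaningful defect, the system is dispensable in this assay. You can then return each gene alone to see whether it brings back the defect. Such reversals are thinly documented and their cause is unsettled, so yours could go either way.

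Take your candidate regulon from the double versus wild type, and flag changes seen only in the singles as possible side effects.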